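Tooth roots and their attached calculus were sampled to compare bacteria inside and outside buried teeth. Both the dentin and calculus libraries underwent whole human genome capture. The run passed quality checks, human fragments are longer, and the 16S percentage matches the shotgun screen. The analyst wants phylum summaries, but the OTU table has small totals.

The usual first move is to repeat the run, yet the same depth will probably disappoint again. Capture can lower OTU assignment despite those reassuring checks, even in calculus below 1% human.

Instead, divide assigned reads by 16S hits in identically processed shotgun and captured data. As tentative guides, calculus keeps half its shotgun rate and dentin keeps 15–30%. Divide planned depth by your measured retention, checking duplication before resequencing. Calculus phylum profiles should remain similar at equal assigned depth, whereas dentin may yield too little to profile.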